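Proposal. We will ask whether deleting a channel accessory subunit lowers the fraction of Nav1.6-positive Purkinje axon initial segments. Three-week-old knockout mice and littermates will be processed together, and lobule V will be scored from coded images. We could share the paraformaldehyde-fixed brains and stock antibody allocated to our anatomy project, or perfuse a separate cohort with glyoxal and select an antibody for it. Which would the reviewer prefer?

Review. Observer bias is the usual objection to scoring by eye, but your coded images answer it. My concern is that you will infer whether something is there from whether a large protein can reach it. Crowded surroundings can defeat even excellent binding. Streptavidin loads poorly onto biotin-bearing nanoparticles when the polymer coat is as long as the biotin's tether, probably because the chains bury it.

Crosslinked protein around Nav1.6 probably obstructs antibodies too, and a weak antibody leaves little signal to spare. The genotypes need not be affected equally, even when processed together. You could therefore credit the subunit with positioning a channel that is still in place without it.

Take the second route. A mutant deficit seen in paraformaldehyde can disappear with glyoxal and a better antibody, although their separate contributions are unknown. With the first route, you would have to restain before claiming even a reduction.

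After PBS, perfuse with 3% glyoxal, 0.75% acetic acid and 20% ethanol, pH 5.0, and postfix overnight. Pilot antibodies until almost every control segment is positive. Ankyrin-G is too abundant in the granule layer for easy identification, so co-stain for Kv1.2, which marks the basket cell pinceau around each segment. Verify that knockouts retain pinceaux, and use these as your denominator.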